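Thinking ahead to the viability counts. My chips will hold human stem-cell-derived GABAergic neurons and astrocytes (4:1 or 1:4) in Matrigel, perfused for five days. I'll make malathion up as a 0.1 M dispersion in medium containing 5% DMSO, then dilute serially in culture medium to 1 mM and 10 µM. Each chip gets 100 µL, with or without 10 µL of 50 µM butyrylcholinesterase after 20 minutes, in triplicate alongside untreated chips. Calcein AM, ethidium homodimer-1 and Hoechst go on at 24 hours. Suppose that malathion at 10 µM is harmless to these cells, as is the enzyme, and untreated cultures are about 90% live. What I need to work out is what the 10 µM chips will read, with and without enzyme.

The 10 µM chips should read about 90% live, with or without butyrylcholinesterase, matching untreated chips at both cell ratios.

The untreated chips get no DMSO, so could the solvent add deaths that I would blame on malathion? Going from 0.1 M to 10 µM is a 10,000-fold dilution in medium, which takes 5% DMSO down to 0.0005%. That is 200 times below the roughly 0.1% routinely used with neural cultures, and far too little to affect survival over 24 hours.

Adding 10 µL of enzyme to 100 µL gives about 4.5 µM butyrylcholinesterase and lowers malathion to about 9 µM. Since this dose kills nothing, the enzyme has nothing to rescue, and it does no harm of its own.

I therefore expect about nine in ten Hoechst-stained cells to be calcein-positive and about one in ten to have an ethidium-positive nucleus. Triplicates will probably scatter by a few percentage points, with no consistent difference among the untreated, malathion and malathion-plus-enzyme chips.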